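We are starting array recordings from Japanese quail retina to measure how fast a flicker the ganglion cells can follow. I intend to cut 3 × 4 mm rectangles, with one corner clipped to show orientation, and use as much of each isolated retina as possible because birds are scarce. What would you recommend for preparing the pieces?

Cut rounded pieces about 2–3 mm wide, solely from retina that has never folded, even if that wastes tissue or makes them smaller. Leave no corners, and log orientation on paper. In chicks, corners tend to ignite spreading depression, a wave that can suppress light responses throughout a piece despite raised magnesium. Clipping a corner just makes two more. Quail plausibly behave similarly, although that is an extrapolation from practical experience with chicks. Check by watching for a creeping milky front and repeating one slow flash between flicker runs.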